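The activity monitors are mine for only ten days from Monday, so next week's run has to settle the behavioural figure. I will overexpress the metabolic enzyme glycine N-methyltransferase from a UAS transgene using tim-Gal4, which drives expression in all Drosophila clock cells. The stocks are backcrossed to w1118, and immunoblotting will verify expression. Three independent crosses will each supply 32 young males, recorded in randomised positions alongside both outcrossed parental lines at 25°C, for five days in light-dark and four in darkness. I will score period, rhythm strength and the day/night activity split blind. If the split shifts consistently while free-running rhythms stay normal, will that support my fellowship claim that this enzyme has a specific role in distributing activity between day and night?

Genetic background and monitor position could both shift activity, but backcrossing, parental controls and randomisation deal with those reasonably well. Three crosses also guard against one unusual vial. Four days of darkness is short for detecting small period changes, yet averaging across 96 flies should expose a clock defect large enough to explain a clear redistribution.

The harder question is what else distinguishes the experimental flies from both controls. They alone carry two transgenes, and they alone make a large amount of Gal4-driven protein. In a w1118 background, the usual mini-white markers restore eye pigment according to dose and insertion site, so two copies can give darker eyes than either single copy. Pigment screens the photoreceptors, and light directly promotes or suppresses locomotion. A pigment difference could therefore change the day/night split while leaving rhythms in darkness normal, which is exactly my hoped-for result. A general burden from excess protein in clock cells, including photoreceptors, could do likewise. Both would recur in every cross, and the immunoblot would exclude neither.

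I need flies with the same driver, a comparable marker dose and an irrelevant expressed protein. If those also shift, the effect is not particular to this enzyme. Even if they don't, overexpression shows what excess enzyme can do, while its normal role requires loss-of-function evidence.

Timing limits the remedy. A cross takes about ten days to yield adults at 25°C, and nine recording days nearly fill my booking, so a control started now would miss the run.

I am confident that the planned comparison alone would not support a specific role, although the shift could well be real. I would run on Monday, adding age-matched tim-Gal4 males expressing UAS-GFP, with comparable background and eye colour, if any can be obtained already growing. I would also limit the fellowship claim to overexpression being associated with altered day/night activity, calling it specific to the enzyme only if that added control behaves like the parental lines.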